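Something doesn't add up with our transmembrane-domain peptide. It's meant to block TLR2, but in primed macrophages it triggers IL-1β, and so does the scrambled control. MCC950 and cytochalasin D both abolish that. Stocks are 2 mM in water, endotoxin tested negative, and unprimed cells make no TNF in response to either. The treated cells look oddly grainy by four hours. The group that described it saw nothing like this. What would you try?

My bet is that both peptides form particles in water and are phagocytosed, damaging lysosomes and activating NLRP3. That fits the graininess, MCC950 and the equally hydrophobic scramble. Cytochalasin fits too, but can also inhibit responses to dissolved peptide. Not every hydrophobic peptide does this, so check yours.

Dilute each into medium, incubate, and look for particles at 200× beside vehicle. Spin at 16,000 g for 15 minutes, then test the supernatant and resuspended pellet on primed cells. Activity in the pellet implicates particles, although small aggregates may stay suspended.

Then remake the stocks from powder in neat DMSO, since adding DMSO afterwards may not dissolve existing particles. Dilute just before use with rapid mixing, and keep DMSO below 0.5%, matched in controls. If particles and MCC950-sensitive IL-1β disappear together, it was probably an artefact. Dissolved peptide may be more potent and toxic, so titrate down for a dose that blocks Pam3CSK4-induced TNF without releasing IL-1β or LDH.

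Ask the original group about solvent, dose and solubilising residues, and whether they ever primed their cells. If there's no clean window, try a lysine-flanked version or use a TLR2-blocking antibody.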